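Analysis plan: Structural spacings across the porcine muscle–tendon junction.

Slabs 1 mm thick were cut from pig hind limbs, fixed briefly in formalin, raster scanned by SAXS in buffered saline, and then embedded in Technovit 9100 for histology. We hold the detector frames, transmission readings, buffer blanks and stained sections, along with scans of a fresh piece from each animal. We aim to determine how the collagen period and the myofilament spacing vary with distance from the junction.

We will use native peak positions for both tissues. The choice depends on what had been done to the slabs when the beam reached them. Muscle scanned after Technovit 9100 embedding can lack collagen peaks altogether, and its lattice peaks can lie at about 1.4 times their usual q. Our slabs were embedded only after scanning. The frames therefore record wet, formalin-fixed tissue, in which both structures stay near native, and no rescaling is called for.

1. Each frame will be normalised by transmission, and the buffer blank will be subtracted. We will extract equatorial and meridional profiles relative to the local fibre axis.
2. Summed profiles from each slab will be compared with those of its fresh counterpart. This sets the starting values and shows whether the source tissue had muscle peaks, since even fresh material sometimes lacks them.
3. The equatorial profile of each pixel will be modelled as a background plus two Gaussians, starting near 0.17 and 0.30 nm⁻¹ with generous bounds. The (1,0) spacing will be calculated from the first peak as d = 2π/q.
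4. Collagen will be fitted at its fifth and sixth orders, near 0.47 and 0.56 nm⁻¹, because the third can overlap the muscle peaks. Each order n gives a period D = 2πn/q, which should fall near 64–67 nm.
5. We will accept muscle fits whose positions have a ratio close to √3 and whose scattering runs across the fibres. Regions with an unusually strong sixth collagen order relative to the fifth will be flagged for possible drying.
6. Tendon will be segmented by collagen peak area and muscle by equatorial peak area. Their interface will define the junction, with the stained sections serving as an anatomical check.
7. Both spacings will be binned by distance from that interface, summarised for each animal and reported as values for hydrated, fixed tissue.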